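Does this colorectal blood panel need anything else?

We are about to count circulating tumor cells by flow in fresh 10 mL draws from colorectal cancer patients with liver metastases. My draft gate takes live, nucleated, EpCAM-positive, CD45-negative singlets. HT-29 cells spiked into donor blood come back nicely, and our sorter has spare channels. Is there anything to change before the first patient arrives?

Best answer: Change the CD45 exclusion. Some patient tumor cells carry CD45, possibly from leukocyte vesicles, whereas your HT-29 cells start without it and conceal the loss.

Identify white cells with pooled CD3, CD14, CD16, CD19, CD20 and CD56. Count lineage-negative, EpCAM-positive cells, reading CD45 in another channel only to subdivide them. Tumor cells can carry CD3, CD14 or CD16 too, so sort lineage-positive, EpCAM-positive events separately for imaging and ideally copy-number profiling, and add those you verify. Purity is not established, so check every subset against equal volumes of healthy blood.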